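Why might an effective dose be undetectable? A carbon monoxide-releasing drug can benefit mice without measurably raising the gas in their lungs, probably because the assay also counts a large, fluctuating natural supply. Measuring everything together can obscure the part that does the work.

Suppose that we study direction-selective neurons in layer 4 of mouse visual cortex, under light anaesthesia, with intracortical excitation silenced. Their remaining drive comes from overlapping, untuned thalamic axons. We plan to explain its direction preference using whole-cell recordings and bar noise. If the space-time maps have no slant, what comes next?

Like the gas assay, the electrode reports a total. Each axon's field is obscured by its neighbours', so we could abandon a correct explanation based on input differences. Drug studies can fall back on biological response, but explaining a mechanism requires resolving the contributors.

In models, differences of size, orientation or surround rival timing differences in producing selectivity, without distinctively marking the summed map. Treat this as a possibility in cortex, and make input mapping the main test:

1. Image individual thalamic inputs on the neuron's dendrites.
2. Present bar noise at several orientations, with width and rate set by a pilot.
3. Regress each input's timing, width, elongation and surround against its receptive field position along the preferred axis.
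4. Check whether the summed fits predict held-out motion responses.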